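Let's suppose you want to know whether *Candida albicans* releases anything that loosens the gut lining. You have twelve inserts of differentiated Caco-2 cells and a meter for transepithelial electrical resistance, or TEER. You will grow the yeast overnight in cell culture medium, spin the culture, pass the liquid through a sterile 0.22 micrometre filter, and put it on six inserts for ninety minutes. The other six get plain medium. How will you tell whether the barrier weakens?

Whenever you hear yeast and TEER together, ask what will be sitting on the cells. Live yeast drive Caco-2 resistance upward for about six hours, even when a heavy dose of *C. albicans* is pulling the junctions apart. In that experiment you need a long tracer run, along with stains or blots. But our liquid has been through a sterilising filter, so no yeast reach the monolayer. Over ninety minutes with this kind of supernatant, TEER falls as the junction protein ZO-1 is disrupted. We can go ahead and use the meter.

First, pass the control medium through the same type of filter. Match the pH of the two liquids and warm both to 37 degrees, since resistance depends on temperature.

Second, disinfect the electrodes, rinse them in medium, and measure an insert with no cells on it. That is your blank.

Third, read all twelve monolayers. Subtract the blank and multiply by the membrane area, which gives you ohms times square centimetres. Replace any insert that misses your laboratory's usual acceptance value, and assign the inserts to the two groups at random.

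Fourth, exchange the apical liquid for equal volumes of supernatant or control medium, handling every insert alike. Read again at thirty, sixty and ninety minutes, holding the electrodes in the same position each time.

Fifth, divide each corrected reading by that insert's own starting value and multiply by a hundred. The controls show you how much change comes from handling alone.

Finally, repeat on separate days with fresh supernatant, and compare the groups at ninety minutes. If the treated inserts track the controls, report no detectable effect under these conditions. If they consistently drop further, conclude that the supernatant weakens the barrier.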